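A hasty reader of a food bacteria survey might take few reads of the marker gene gyrB to mean few cells. Yet many species yield mostly reads of a related gene, parE. Filtering those out as off-target makes such species seem scarce.

Biofilm assays have a similar blind spot. Films are stained, and the dye is dissolved in ethanol for measurement, but treated films can retain more of it than controls. A real increase in staining then goes unseen. Both methods leave an uneven share of the signal uncounted.

**Worked case**

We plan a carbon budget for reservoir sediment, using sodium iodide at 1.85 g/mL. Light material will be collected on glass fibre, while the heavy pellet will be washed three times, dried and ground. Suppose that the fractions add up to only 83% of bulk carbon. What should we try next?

When parts fail to sum to the whole, examine whatever was set aside, since a selective discard both lowers the total and shifts the proportions. The washings here resemble the rejected reads and the retained dye. If they contain carbon, the mineral-associated share will look too small.

Topsoils treated with sodium-based liquids lose roughly a tenth of their carbon over three washes. Sediment may do likewise, but that needs testing. Reads and dye can be counted afterwards, whereas this loss is easier to prevent.

Check that the reagent is free of C and N, then prepare paired pellets. Wash one and analyse its washings. Dry the other unwashed at about 50 °C, grind it whole, and multiply its carbon concentration by its salt-inclusive mass. If washing is responsible, the washings should account for the difference, and the budget should use unwashed pellets.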